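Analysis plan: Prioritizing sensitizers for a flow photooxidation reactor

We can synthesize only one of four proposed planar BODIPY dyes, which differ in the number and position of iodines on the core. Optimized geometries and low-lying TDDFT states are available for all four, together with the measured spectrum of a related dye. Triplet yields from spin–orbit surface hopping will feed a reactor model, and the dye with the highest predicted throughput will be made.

Select the functional by how well it places the iodine lone-pair (nπ*) and C–I σ* states against ADC(2), and propagate the strongly coupled high states. For each dye, add singlet and triplet roots until these appear, match them by character, and reject functionals that badly underestimate them. Include M06-2X and BHLYP as candidates.

Fitting absorption could distort the throughput ranking. The low ππ* states barely couple to one another, while B3LYP can put their strong nπ* partners over 1 eV too low, inflating mixing as (coupling/gap)². Validation of predicted yields is thin, so treat close rankings as ties.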